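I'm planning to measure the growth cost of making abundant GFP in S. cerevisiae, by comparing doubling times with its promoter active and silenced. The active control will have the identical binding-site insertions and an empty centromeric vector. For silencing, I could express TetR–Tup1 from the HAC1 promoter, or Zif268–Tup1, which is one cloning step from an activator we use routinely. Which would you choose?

The familiar objection is that inserted sites alter a promoter, but both sides of your comparison carry them.

What matters more is that your readout is growth, so the off switch must have little growth cost of its own. A silencer guided by only a few bases may also act at chance copies of its site, and any important gene that it hits enters your measurement.

Zif268's nine-base site has about 90 expected copies in yeast, whereas TetR's 19-base operator is unlikely to have any. A growth penalty in the silenced arm would shrink the apparent cost of GFP, or even make GFP seem beneficial.

In practice, Zif268–Tup1 may not even give pickable colonies within a week, probably owing to off-target repression, and your activator's record says nothing about that. Choose TetR–Tup1, which gives normal colony growth. Put an SV40 nuclear localisation signal in the linker and four tet operators in the GFP promoter. Because normal colonies can conceal a small cost, also compare doubling times with repressor and empty vector in a strain without GFP, and correct for any difference.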